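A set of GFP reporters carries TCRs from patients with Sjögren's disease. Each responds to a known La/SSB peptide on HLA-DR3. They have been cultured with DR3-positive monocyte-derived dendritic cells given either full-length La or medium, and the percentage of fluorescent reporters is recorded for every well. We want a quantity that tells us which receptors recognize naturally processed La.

Write the medium signal as U = T + E, where T is HLA-independent activity and E comes from peptides already displayed. Since dendritic cells express La, E can include the very recognition we seek.

Loading adds an increment A, giving L = T + E + A. The usual ratio is then

L/U = 1 + A/(T + E).

Strong recognition of cellular La enlarges E and, as the reporter saturates, shrinks A. An authentic La receptor can thus score near one.

We must estimate the terms separately. Subtraction gives A = L − U. Blocking HLA-DR suppresses E but spares T, so with each antibody at 10 µg/mL,

E ≈ U(isotype) − U(blocked).

Judge both against replicate variation and an irrelevant TCR, and confirm that A is also blockable. When E is large, retain the receptor and remeasure A on the donor's monocytes or blood mononuclear cells, where E may be smaller.

Nothing here predicts how often E is large, or identifies its peptide. Attributing it to La requires knockdown and further donors sharing only DR3.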